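## Fitted oxygen isotope effects can follow the water label

When you fit oxygen isotope effects to incubations in ¹⁸O-labelled water, the answer can depend on the label, although a true isotope effect does not. This happens in dense cultures of the marine anammox bacterium *Ca.* Scalindua, where nitrite exchanges oxygen with water within hours. As water δ¹⁸O rises by roughly 120‰, the fitted nitrite oxidation effect becomes about 8‰ more negative and the nitrite reduction effect about 5‰ more positive.

The nitrate term E, calculated as ⅔ of the fitted oxidation effect plus ⅓ of the water-incorporation effect, inherits the oxidation drift. A single water cannot reveal the problem, and pooling straight away can conceal it.

## What the fit may be absorbing

The reduction effect probably drifts because it absorbs exchange that the model underestimates. The cause of the oxidation drift is unknown. One possible explanation is an exchange route missing from the model, and another is calibration error that grows with the label. Differences between runs could also contribute, as the fitted nitrogen effect for nitrite reduction also shifts by about 3‰.

## Fit graded waters separately

Run four waters in triplicate, such as unlabelled, +26, +57 and +110‰, splitting each biomass batch across them. Fit each bottle separately with an exchange term. Plot each oxygen effect, E and any fitted nitrogen effects against water δ¹⁸O. This reveals drift but does not cure it.

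Drift in oxygen alone suggests a label-dependent model or calibration error, without saying which. Drift in nitrogen too suggests run differences or trade-offs between fitted parameters, but does not exclude a label-dependent error.

If estimates drift, refit with the biological exchange rate fixed at one value for all waters, trying several values. For dense Scalindua cultures, use 0.108, 0.120, 0.132, 0.150 and 0.180 per hour. There, 0.150 removes the reduction trend but leaves about 3‰ of scatter, and the oxidation trend remains. Treat this as a sensitivity check, not a measurement of exchange.

## Beyond dense Scalindua cultures

Don't assume that the drift carries over to other organisms, other models, field cell densities or natural-range waters. Check first, even where exchange is slow. Strongly labelled water remains sound for showing that water oxygen enters nitrite and nitrate, since that needs no fitted isotope effects.

## When to pool

Pool when separate estimates are precise, agree across waters and do not merely repeat their priors. Otherwise, report them by water and carry the range as uncertainty. For natural-abundance work, check whether your conclusion survives the full range. If you need one value, try the near-natural-water estimate first, without assuming it is unbiased.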